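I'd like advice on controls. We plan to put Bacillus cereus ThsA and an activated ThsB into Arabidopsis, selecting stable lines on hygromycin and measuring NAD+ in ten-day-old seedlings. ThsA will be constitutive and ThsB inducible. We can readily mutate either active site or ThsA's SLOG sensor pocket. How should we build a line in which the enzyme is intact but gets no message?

One of your options disables a regulatory part and trusts the rest to carry on unchanged. Structures often serve several ends, so that trust needs testing. ATG2A, for instance, both links membranes and passes lipids between them, and there is some evidence that mutations aimed at transfer weaken the link too.

In ThsA, the sensor seems also to suppress the NADase. Pocket substitutions raise activity in Nicotiana benthamiana leaves, where R371A is lethal without ThsB. I can only suspect the same in Arabidopsis, but you could lose your transformants, or recover only weak expressers that pass for well-behaved controls.

Build the line with wild-type ThsA and a catalytic-glutamate mutant of your ThsB. Make a ThsA N112A line separately, to control for NADase activity. If you also want a pocket mutant, assume it may be a gain-of-function allele, whichever residue you choose. First express it alone in Arabidopsis, transiently or inducibly, beside wild type at comparable protein levels. Keep it only if its basal NAD+ depletion is no greater and active ThsB adds nothing.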